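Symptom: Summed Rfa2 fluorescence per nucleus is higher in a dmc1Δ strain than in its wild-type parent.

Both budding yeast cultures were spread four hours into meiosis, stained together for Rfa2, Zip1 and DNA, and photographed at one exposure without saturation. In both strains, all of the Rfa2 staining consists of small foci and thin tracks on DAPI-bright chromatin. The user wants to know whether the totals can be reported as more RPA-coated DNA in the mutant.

Diagnosis: The increase can be read in the ordinary way. Nuclear totals become misleading when spreads contain large RPA clumps in DAPI-poor areas, as happens in dmc1Δ rad51Δ cells with reduced Red1. Those clumps also form in rad50S cells, which cannot resect their breaks, so they add light that does not represent resected DNA. Here, every Rfa2 structure is a focus or track on chromatin. There is nothing to mask out, and an increase is expected because dmc1Δ cells accumulate unrepaired, resected ends.

Action: Outline each Zip1-positive nucleus and sum its Rfa2 intensity. Subtract the outlined area multiplied by the background per pixel, taken from a nearby empty part of the slide. Treat both strains identically, and compare the values across independent cultures.

Reporting: State that the mutant carries more chromosome-bound RPA. The total reflects both the number of unrepaired ends and the single-stranded DNA at each end, so a further claim about tract length would need a hotspot Southern blot and a separate measure of break levels.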